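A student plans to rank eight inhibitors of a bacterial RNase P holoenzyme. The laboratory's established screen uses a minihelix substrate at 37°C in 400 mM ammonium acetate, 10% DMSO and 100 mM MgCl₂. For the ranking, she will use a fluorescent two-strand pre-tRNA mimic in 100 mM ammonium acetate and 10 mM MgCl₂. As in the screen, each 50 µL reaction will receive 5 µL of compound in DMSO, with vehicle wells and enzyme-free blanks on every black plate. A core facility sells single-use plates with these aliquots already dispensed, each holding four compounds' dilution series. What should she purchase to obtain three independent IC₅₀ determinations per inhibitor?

Eight inhibitors at four per plate require two plates per run, so three independent runs require six. What I need to decide is whether those plates suit the new assay, because 5 µL in 50 µL commits her to 10% DMSO.

The ranking depends on fluorescence following cleavage of a properly assembled substrate. Enzyme-free blanks cover background and spontaneous signal, while vehicle wells cover differences in activity between plates. Changing substrate and salt may shift the IC₅₀ values, but all eight compounds face the same conditions, so that alone doesn't spoil the comparison.

The solvent tolerance, however, comes from a different system. A minihelix folds on itself, and the screen supports it and the enzyme with high salt and 100 mM magnesium. Her substrate depends on two separate strands staying paired at assay concentration, with a quarter of the salt and a tenth of the magnesium. DMSO destabilizes RNA pairing and folding. A long duplex should survive comfortably in 10 mM magnesium, but short stems might not at 37°C, and the enzyme has less stabilization too. Since every vehicle well contains the same DMSO, a partly compromised reaction would simply be defined as full activity. A complete failure would be obvious, but only after she had paid for plates whose solvent content is fixed.

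I can't predict failure without the sequences, but the risk is credible enough to settle before ordering. I'd have her first buy only ordinary empty black plates and compare cleavage rates and blank fluorescence from zero to 10% DMSO in the exact new assay. If 10% preserves the rate and signal window, she should buy six prepared plates and run two on each of three days with fresh reaction mixes. Otherwise, she should buy compound stocks and dispense those six plates at a tolerated DMSO level.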